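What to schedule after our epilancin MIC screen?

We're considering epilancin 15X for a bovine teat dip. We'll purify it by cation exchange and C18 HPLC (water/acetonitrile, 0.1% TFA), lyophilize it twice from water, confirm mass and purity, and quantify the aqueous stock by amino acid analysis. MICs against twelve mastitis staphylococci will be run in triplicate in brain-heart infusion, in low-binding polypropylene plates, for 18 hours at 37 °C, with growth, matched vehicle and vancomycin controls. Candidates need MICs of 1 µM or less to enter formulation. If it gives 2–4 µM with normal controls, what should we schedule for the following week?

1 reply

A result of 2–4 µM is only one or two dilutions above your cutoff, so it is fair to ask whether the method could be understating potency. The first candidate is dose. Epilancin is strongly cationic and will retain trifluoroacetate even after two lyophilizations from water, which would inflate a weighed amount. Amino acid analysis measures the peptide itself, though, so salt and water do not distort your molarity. Correct molarity still leaves open whether the salt form affects potency, and every epilancin well in your screen would contain the same form. A clean vehicle control shows only that the vehicle leaves growth alone.

You couldn't predict an effect from so little counterion. It has been found experimentally that epilancin 15X can look considerably weaker as its trifluoroacetate salt than after conversion to chloride. That evidence is thin and the mechanism unknown, so a pass isn't guaranteed, but 2–4 µM could well be a false rejection.

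Give the following week to exchanging the counterion and retesting. Lyophilize the peptide from 2 mM HCl at least three times before making the aqueous stock, then measure its concentration afresh. Keep back some of the original salt and test both against your isolates in the same run, which will show whether the exchange matters. Decide on formulation from the exchanged material's MICs.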